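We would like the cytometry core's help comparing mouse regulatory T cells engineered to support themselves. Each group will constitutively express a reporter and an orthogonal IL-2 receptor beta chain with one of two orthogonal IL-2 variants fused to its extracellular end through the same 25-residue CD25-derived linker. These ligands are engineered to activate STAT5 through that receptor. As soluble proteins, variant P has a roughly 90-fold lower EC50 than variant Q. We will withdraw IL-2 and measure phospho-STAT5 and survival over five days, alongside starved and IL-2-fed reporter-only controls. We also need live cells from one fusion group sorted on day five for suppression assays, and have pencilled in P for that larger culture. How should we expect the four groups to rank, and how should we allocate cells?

The tempting ranking puts P above Q, so let's see whether that 90-fold difference survives tethering. A soluble EC50 largely reflects how well a ligand is captured from dilute solution. A 25-residue linker holds it within a few nanometres of its receptor, giving a local concentration plausibly near the millimolar range. Both variants could then occupy their receptors almost fully.

Could Q still fall short? It might be a partial agonist, but a higher EC50 doesn't establish a lower maximum. The linker might hinder binding, but both share it, so that gives us no clear reason to favour P. And if P did match the fed controls, we would see exactly the same thing whether its potency mattered or any tethered agonist would do. Only Q tells those apart.

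Could tighter binding actually hurt? From what is known of IL-2 biology, engaged beta chains are internalized and degraded, and sustained signalling induces negative feedback. A ligand that rarely lets go might deplete its own receptor or overstimulate the cells, while a weaker one releases and rebinds. So tethering probably removes P's advantage while leaving its possible costs. Strong early phospho-STAT5 would look the same in a culture destined to thrive and one destined to fade, so the later survival counts have to decide.

I would expect the fed controls and Q near the top, P level with Q or below it by day five, and the starved controls clearly last. I'm confident about the starved group, fairly confident that Q will do much better than its soluble potency suggests, and only leaning towards Q actually beating P.

That makes the pencilled allocation a gamble, because we could reach the sort with too few cells in the only large culture. I would move the larger culture to Q and keep P and both controls at analytical scale, with enough extra P wells for a minimal suppression assay in case the prediction is wrong. Let's book the sort for Q, and switch only if absolute live reporter-positive counts on day four clearly favour P.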